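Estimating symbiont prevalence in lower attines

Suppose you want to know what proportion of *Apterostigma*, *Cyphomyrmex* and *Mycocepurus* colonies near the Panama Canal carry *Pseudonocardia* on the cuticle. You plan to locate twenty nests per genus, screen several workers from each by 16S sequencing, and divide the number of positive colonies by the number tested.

The estimate depends chiefly on which tissue enters the tube. Lower attines in this area consistently carry *Pseudonocardia* in the gut, with little or none on the propleural plates of the chest. Whole workers could therefore give a high prevalence even where the plates are bare. Clustering reads at 97% similarity cannot rescue the result, because gut and plate forms fall together.

1. Preserve newly emerged workers and foragers at the nest. Captive fungus farmers can develop cuticular associations not seen in nature, and no safe holding time has been established.
2. Dissect the plates and gut of each worker into separate tubes.
3. Sequence both alongside blanks. Skip culturing, which does not reveal natural abundance.
4. Check detections against the blanks, then calculate positive colonies divided by tested colonies for each tissue.

A negative plate does not exclude very sparse bacteria or growth on other body surfaces. Report the cuticular figure as prevalence on the plates of field workers, and give gut prevalence separately.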